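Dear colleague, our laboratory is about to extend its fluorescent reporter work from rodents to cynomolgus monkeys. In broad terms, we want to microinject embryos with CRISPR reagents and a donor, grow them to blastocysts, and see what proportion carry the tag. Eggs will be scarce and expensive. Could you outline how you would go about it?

Most people would begin with two-cell injection, because it outperforms zygote injection in mice, and then try four cells to allow for later monkey genome activation. In cynomolgus embryos each delay loses ground: two-cell injection gives a much smaller proportion of positives than zygote injection, and four-cell injection the smallest. That order is established at CDX2 with Cas9 mRNA and a linear mCherry donor, and I would assume it for your targets too.

I would also knock down POLQ with CasRx from the outset, since it adds about 25 percentage points in this species, though some sites gain little.

Purify a PCR-made donor with arms near 800 bp. In 10 µl, kept RNase-free, combine it with Cas9 and CasRx mRNAs, all three at 100 ng/µl, and add the sgRNA and four POLQ guides at 50 ng/µl apiece. For culture, use HECM-9 at 37 °C in 5% CO2, supplemented with 5% FBS from eight cells.

Schedule your first session six hours after sperm injection, and give each two-pronuclear zygote 1–3 pl.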